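A drug that touches two processes delivers one number, and its advertised target gets all the credit. In neurons bathed in low calcium and magnesium, gadolinium blocks a sodium leak and probably an opposing current as well. The two partly cancel, so the leak seems smaller than it is.

In cancer cells, an inhibitor of the division enzyme CDK4 can seem to weaken at high doses, as proliferation markers return although growth stays blocked. It is probably hitting related enzymes and parking cells where those markers abound.

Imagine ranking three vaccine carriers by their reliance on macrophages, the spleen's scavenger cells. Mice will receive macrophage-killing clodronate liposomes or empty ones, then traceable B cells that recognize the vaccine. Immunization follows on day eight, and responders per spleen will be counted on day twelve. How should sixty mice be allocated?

Again a single drug defines the dependence, so any side action enters the score. The counterpart of the extra current or enzyme is the overall B cell population, which clodronate can greatly diminish. Every carrier could then appear to need macrophages, however large the groups.

This loss is unexplained and inconsistent between laboratories, so budget for checking it. Put eight mice in each of six immunized groups, and six in each of two unimmunized groups, one per liposome. Count and report every spleen's total B cells. If totals fall while unimmunized donor frequencies agree, rank carriers using responders divided by total B cells. If unimmunized donor numbers agree instead, use counts.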